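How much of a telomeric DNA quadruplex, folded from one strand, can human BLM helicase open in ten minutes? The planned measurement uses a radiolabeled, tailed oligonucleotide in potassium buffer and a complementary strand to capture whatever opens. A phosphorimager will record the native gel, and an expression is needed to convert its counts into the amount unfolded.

Label is conserved, so whole-lane fractions of one-strand quadruplex (U), duplex (D) and everything else (S) sum to one. Hence ΔD = −ΔU − ΔS, and duplex can grow at constant U. This happens with NS3 helicase and a short-loop model RNA in potassium, where multistrand quadruplex declines instead. It is not a given for BLM or DNA, but the arithmetic holds regardless.

Count every band, including slow ones, and calculate U(0) − U(10 minutes) with and without BLM. Take the difference between those losses as the enzyme's net unfolding of that fold.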